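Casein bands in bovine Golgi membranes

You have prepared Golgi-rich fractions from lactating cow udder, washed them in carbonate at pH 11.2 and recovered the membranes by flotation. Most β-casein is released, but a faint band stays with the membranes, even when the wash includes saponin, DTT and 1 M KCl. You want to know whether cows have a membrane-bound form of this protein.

**Possible cause.** Carbonate can empty casein-rich compartments incompletely, despite the additives. The leftover share is small, but some of it floats, so the gradient cannot establish binding.

**Diagnosis.** Reprobe for protein disulfide isomerase (PDI), provided it is detectable in your starting fraction. Retention of this soluble luminal protein points to incomplete extraction.

**Remedy.** Break up the casein micelles while opening the membranes. Working at 4°C with protease inhibitors, dilute 100 µg of fresh organelle protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes, spin at 110,000 g for one hour. Wash in 10 mM HEPES pH 7.4 and repellet. Load the membranes in 60% sucrose beneath 40% and 10% layers, then spin at 35,000 g for 15 hours.

**Interpretation.** Accept floating casein as membrane-associated only if calnexin floats and essentially all PDI reaches the supernatant. These controls also test the buffer in cow, which matters because its advantage rests on qualitative rat blots.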